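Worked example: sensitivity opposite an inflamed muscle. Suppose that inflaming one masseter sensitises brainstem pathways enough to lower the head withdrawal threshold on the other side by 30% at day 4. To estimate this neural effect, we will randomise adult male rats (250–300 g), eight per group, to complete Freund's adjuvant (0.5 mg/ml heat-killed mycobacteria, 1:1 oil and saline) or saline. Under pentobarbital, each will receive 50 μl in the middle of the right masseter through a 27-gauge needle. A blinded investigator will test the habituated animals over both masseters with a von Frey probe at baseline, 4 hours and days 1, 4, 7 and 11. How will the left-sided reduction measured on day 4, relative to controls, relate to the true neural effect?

The measured reduction should be a fair estimate of the true neural effect. On day 4, left-sided thresholds in the adjuvant group will be about 30% below those of controls, give or take the sampling error from eight rats per group.

For the comparison to mislead, something other than brainstem sensitisation would have to change left-sided thresholds in the adjuvant group alone. The main candidate is inflammation reaching the left side, either directly or through a systemic reaction. Direct spread is implausible because 50 μl of viscous emulsion forms a local depot in the middle of the right masseter, and the left muscle lies on the far side of the jaws and oral cavity. Adjuvant can also cause widespread arthritis in rats, but that typically takes hundreds of micrograms of mycobacteria and appears after roughly 10 to 14 days. Here the dose is at most 25 μg and the measurement is on day 4. Any mild, early systemic response to such a small depot is unlikely to contribute much beside a 30% change.

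The other influences are shared. Both groups receive pentobarbital, a needle insertion and the same injected volume, and the anaesthetic will have worn off long before day 4, although it could affect the 4-hour reading. Both are probed on the same schedule, so drift from repeated testing is accounted for by the saline comparison. Habituation reduces stress-related variation, while randomisation and blinding guard against systematic differences in the animals or in how the probe is applied.

Thus, if the controls withdraw at 100 units on the left on day 4, the inflamed rats should withdraw at roughly 70, and that gap can be read as the neural effect on the opposite side.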